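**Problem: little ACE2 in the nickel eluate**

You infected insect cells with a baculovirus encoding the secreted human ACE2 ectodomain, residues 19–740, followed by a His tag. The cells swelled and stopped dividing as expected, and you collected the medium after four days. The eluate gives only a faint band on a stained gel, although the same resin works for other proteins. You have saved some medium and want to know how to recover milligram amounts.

The usual response is to assume weak expression and grow more cells, but that will not restore a missing tag. ACE2 is a zinc carboxypeptidase and can trim away its own C-terminal histidines during culture. It is secreted normally, then passes through the column. Inhibitors added at harvest arrive too late.

**Diagnosis.** Blot the saved medium with anti-ACE2 and anti-His antibodies. Strong ACE2 staining with faint His staining indicates tag loss. If both are faint, troubleshoot expression.

**Main remedy.** Unless you need catalysis, remake the construct with T371W. The tryptophan blocks the substrate pocket and preserves the tag, so expect about 10 mg/L. Keep EDTA out of this culture, because it lowers that yield at least tenfold.

**If activity is required.** Keep the wild type, add 1 mM EDTA at infection and use EDTA-resistant nickel resin. Expect 1 mg/L or less. Dilute out the EDTA and assay with 10 µM zinc chloride.

These estimates apply to one construct design in Sf9 cells at 96 hours, so repeat both blots under your own conditions.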